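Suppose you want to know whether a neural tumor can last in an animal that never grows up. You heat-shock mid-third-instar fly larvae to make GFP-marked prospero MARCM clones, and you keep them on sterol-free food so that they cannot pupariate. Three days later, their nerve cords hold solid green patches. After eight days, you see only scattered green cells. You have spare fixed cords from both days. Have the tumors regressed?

You cannot tell yet. The mutation is permanent, but GFP needs continued expression. Within about a week, these late-induced neuroblasts become quiescent-like, and many go dark while keeping Miranda. So stain your spare cords for Miranda, find the contiguous clusters of extra neuroblasts in that channel, and count every member, green or not. Leave out the solitary normal neuroblasts seen in matched controls. If cluster counts hold while the green share falls, you have lost label. This cluster rule lacks validation by lineage tracing, so check it against GFP on day three.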